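In SILAC comparisons of isolated mitotic chromosomes, the usual practice of mixing equal cell numbers before purification can distort the ratios. In nocodazole-arrested chicken DT40 cells depleted of the condensin subunit SMC2, early mixing makes the chromosomes appear to lose almost half their core histones. The obvious correction, normalizing to histone H4, does not by itself give interpretable results. When the chromosomes are isolated separately and mixed by equal DNA, their histones are comparable. The evidence for these points is limited.

Real histone loss is unlikely in the recovered chromosomes, which keep both their histone content per DNA and their nucleosome spacing. One possible explanation is that condensin-depleted chromosomes are fragile and get lost during isolation, even in a shared tube. Another is that depleted cultures supply fewer mitotic chromosomes per counted cell. Why H4 normalization alone fails is unknown.

Whatever your perturbation, inspect the core histone ratios of an early-mixed sample before any normalization. If they fall together, do not conclude that the chromosomes have lost histones, and do not simply rescale. Repeat the comparison at equal DNA. This is a workable procedure:

1. Choose a depletion time that leaves at least 80% mitotic cells, to avoid contaminating nuclei. This can mean accepting partial depletion.
2. Isolate heavy and light chromosomes separately under identical conditions. Pooling three preparations works.
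3. Measure DNA in each pool with PicoGreen, combine equal amounts, and process them together from then on.
4. Confirm that the core histones are now comparable. If they are not, recheck the DNA assay and consider a real change before using H4 as a reference. Similar micrococcal nuclease ladders argue against histone loss, although they show spacing rather than amount.
5. Divide each protein's depleted/control ratio by that of H4.

Expect specific losses rather than a general fall. After SMC2 depletion, most condensin subunits drop by more than three quarters, and KIF4A and some kinetochore proteins also fall, while topoisomerase II stays unchanged. Separate isolations do not share handling errors, so trust small changes only if they recur in independent pools.

Early mixing does not always cause trouble: with SMC5 depletion in DT40 cells, it gives no general fall in chromosomal proteins. Whether the histone deficit extends to other perturbations of chromosome structure, other cell lines, or isolation methods other than polyamine-EDTA is not established.

Let the unnormalized histone ratios decide. If they balance, early mixing is reasonable. If they shift together, isolate separately, mix by DNA, and only then normalize to H4.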